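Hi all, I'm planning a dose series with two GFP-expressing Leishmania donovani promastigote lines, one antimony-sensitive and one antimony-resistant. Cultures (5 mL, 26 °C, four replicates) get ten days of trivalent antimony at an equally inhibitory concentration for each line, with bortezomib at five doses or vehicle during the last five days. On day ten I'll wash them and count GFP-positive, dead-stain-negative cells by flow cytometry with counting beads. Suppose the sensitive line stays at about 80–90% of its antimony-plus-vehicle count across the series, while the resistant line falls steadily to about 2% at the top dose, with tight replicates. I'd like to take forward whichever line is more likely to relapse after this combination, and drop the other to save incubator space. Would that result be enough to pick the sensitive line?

We need to know which line can grow again once the drugs are gone, so let's see whether this count tells us that. Tight replicates and beads make counting noise an unlikely explanation, and equally inhibitory antimony makes the starting comparison reasonable. It does mean the resistant line receives more of the antimony salt. If that is the tartrate, it could bind some bortezomib through its boronic acid, but this would protect the resistant line, which is the opposite of our result.

What about the markers? Bortezomib blocks protein degradation, so it could help keep GFP bright in damaged cells. GFP is already long-lived, however, and the dead stain only reports a broken membrane. Even without any extra effect from bortezomib, we would count an intact parasite that will never divide again just as we count a healthy one.

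Then there is the vehicle culture, which is our denominator and has five days in which to grow. A fall to 2% is a fiftyfold difference, or fewer than six doublings. Depending on how fast the cells grow in antimony, much of that could be reversible arrest. Conversely, 80 to 90% could mean that the sensitive line tolerates bortezomib, or that its control has stopped expanding and both tubes contain intact but doomed cells. We cannot tell from these ratios, and even a small surviving population can refill a flask. The ranking could therefore reverse after washout, although nothing here shows that it will.

So I am confident the result would not be enough to pick the sensitive line. Let's keep both, and put the washed day-ten cells into drug-free limiting dilution plates, which take little space. We should follow them for three to four weeks to catch late recovery, then take forward the line with more regrowing parasites per original culture.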